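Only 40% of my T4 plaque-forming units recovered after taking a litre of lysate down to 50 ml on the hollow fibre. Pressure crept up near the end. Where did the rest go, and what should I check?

Most of it is probably in a layer of debris on the membrane, given the rising pressure, or in liquid left in the loop. Close the permeate, gently recirculate 25 to 50 ml of SM buffer for 10 to 15 minutes, drain completely and titre the wash.

Titre the permeate too. It should hold almost nothing at 100 kDa, so substantial counts suggest a broken fibre. If both are low, suspect clumping or damaged tail fibres. A titre that rebounds after overnight dilution in cold SM points to clumps, while good qPCR recovery without a rebound suggests damage.

Next time, treat with DNase, spin and filter at 0.45 µm first. Keep transmembrane pressure below about 0.5 bar, avoid foaming, and stop to rinse when pressure starts climbing.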